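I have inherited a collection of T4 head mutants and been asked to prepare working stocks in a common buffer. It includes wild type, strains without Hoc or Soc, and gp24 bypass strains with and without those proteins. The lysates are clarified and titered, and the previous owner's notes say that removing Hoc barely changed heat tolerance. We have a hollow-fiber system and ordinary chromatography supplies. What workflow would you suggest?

Begin by sorting the collection by combined genotype. Any strain missing both gp24 and Hoc should be presumed sensitive to flow. Such particles can stay behind a membrane yet stop forming plaques, and the heat results cannot predict this. Sending everything through one cartridge could therefore cost you much of those stocks.

For that group, use size exclusion. Equilibrate Sepharose 4B with the common buffer, run it by gravity, and pool the peak at the void volume. Divide large samples among several runs.

Next, compare the diluted pool with the titer your users need. It will often suffice for plaque or adsorption assays. If it falls short, grow a richer lysate. Precipitation and gentle centrifugal concentration are unproven for these strains, so try them only on a spare portion.

For any mutant you hope to filter, rehearse on a small scale beside wild type while saving most of the lysate. Reproduce the planned pressure, flow and pump passes, and let an unpumped sample stand equally long in the new buffer. On the same day, titer the feed, exchanged sample, concentrate and permeate in replicate. For each, calculate:

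Recovery = (sample titer × volume at that stage)/(feed titer × feed volume).

Then account for what is missing. The permeate reveals leaks, a rinse reveals trapped phage, and the standing sample reveals harm from buffer or temperature. An unexplained deficit beyond that of wild type points to physical damage. Commit a whole lysate only when repeated rehearsals yield enough.

Keep bypass stocks cool and near pH 7, especially those without Soc, which can lose most of their titer within hours in warm saline. Retiter before use.

Little filtration evidence exists, and a bracing role for Hoc remains a hypothesis, so let your measurements decide each strain's route.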